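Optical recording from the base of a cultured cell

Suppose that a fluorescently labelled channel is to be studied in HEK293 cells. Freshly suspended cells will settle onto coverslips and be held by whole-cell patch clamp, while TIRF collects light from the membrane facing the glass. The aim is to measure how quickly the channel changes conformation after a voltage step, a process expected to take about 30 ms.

The usual first approach is to use plain glass and fit the fluorescence with an exponential. This assumes that the imaged membrane follows the command promptly. In peeled Xenopus oocytes it does not: membrane on bare glass charges slowly, and the delay can pass for protein kinetics. High-molecular-weight polyethylenimine (PEI) greatly speeds charging while preserving TIRF imaging, probably because a wider watery gap lowers the resistance under the cell. For cultured cells, this is a reason to measure charging directly, as follows.

1. Clean coverslips in piranha solution, made by slowly adding three parts 30% hydrogen peroxide to seven parts concentrated sulfuric acid. Training, a fume hood and protective equipment are required. Exclude organics and never seal the vessel.

2. Rinse copiously and store in water. Immediately before use, dry a coverslip under nitrogen and fit a cured silicone chamber.

3. Prepare coating saline containing 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES. A pH of 7.4 is reasonable.

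4. Apply PEI of molecular weight about 750,000 in this saline for 30 minutes. Use 200 mM, most plausibly counted as monomer units, or about 8.6 mg/mL.

5. Rinse extensively with saline, then exchange it for mammalian recording solution, keeping the chamber filled. Prepare uncoated chambers too.

6. Settle cells stained with the fast voltage dye di-8-ANEPPS on both surfaces, and record their underside responses to voltage steps by TIRF.

The last step matters most, because it reveals the voltage time course where the channels are imaged. Charging should be several times faster than the process of interest, so a 30 ms rearrangement calls for charging within a few milliseconds. Accept TIRF rates only on a surface that achieves this. Failing that, image with long steps and obtain the kinetics separately from membrane facing open solution.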